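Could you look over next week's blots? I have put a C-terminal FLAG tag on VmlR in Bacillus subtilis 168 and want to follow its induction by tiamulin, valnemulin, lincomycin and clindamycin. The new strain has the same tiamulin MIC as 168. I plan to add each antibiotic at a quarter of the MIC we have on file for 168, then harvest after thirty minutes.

Add an MIC experiment first. A tag that spares tiamulin resistance can still cut resistance to a close relative eightfold, which would make your intended dose stop growth.

Run 168, the FLAG strain and a vmlR knockout side by side in twofold dilutions of all four antibiotics. For each, divide the 168 MIC by the FLAG MIC for loss, and FLAG by knockout for remaining protection. Keep the strain, despite some loss, if protection stays substantial on all four. Then build each dose series below the FLAG strain's own MIC, checking growth alongside the blots.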